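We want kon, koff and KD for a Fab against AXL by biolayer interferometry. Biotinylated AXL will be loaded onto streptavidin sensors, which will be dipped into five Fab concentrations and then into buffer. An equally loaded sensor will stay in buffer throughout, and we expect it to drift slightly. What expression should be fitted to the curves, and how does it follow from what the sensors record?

Begin by asking whether the sample and reference lose material in the same way. They can differ when an antibody is held by its Fc on protein A or an Fc receptor, because some antibodies leave faster after binding antigen. A buffer reference then undercorrects. Here the anchor is biotin on streptavidin and the Fab is in solution, so there is no Fc contact for antigen to weaken. The standard derivation applies.

1. Zero both sensors at the start of association. Write the sample reading as R(t) + B(t), where R is the signal from bound Fab and B is background drift.

2. Make the usual assumption that equally loaded sensors in matched buffer drift alike. The reference then reads B(t), and subtracting it leaves R(t).

3. Assume one-to-one binding at a constant Fab concentration C. If Rmax is the signal with every site filled, free sites are proportional to Rmax − R. Binding adds signal and dissociation removes it, so dR/dt = kon·C·(Rmax − R) − koff·R.

4. Set that derivative to zero to find the equilibrium response. This gives Req = Rmax·C/(C + KD), where KD = koff/kon.

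5. Rewrite the rate equation as dR/dt = (kon·C + koff)(Req − R). Integrating from R = 0 gives R(t) = Req[1 − exp(−(kon·C + koff)t)].

6. On transfer to buffer, C becomes zero and only dissociation remains. Thus R(t′) = R0·exp(−koff·t′), where R0 is the response at transfer and t′ is the time since then.

7. Dissociation therefore supplies koff, while the observed association rate rises with concentration with slope kon. Their ratio supplies KD.

Subtract the buffer sensor as usual, and fit all five curves together to the expressions in steps 5 and 6 with shared rate constants.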